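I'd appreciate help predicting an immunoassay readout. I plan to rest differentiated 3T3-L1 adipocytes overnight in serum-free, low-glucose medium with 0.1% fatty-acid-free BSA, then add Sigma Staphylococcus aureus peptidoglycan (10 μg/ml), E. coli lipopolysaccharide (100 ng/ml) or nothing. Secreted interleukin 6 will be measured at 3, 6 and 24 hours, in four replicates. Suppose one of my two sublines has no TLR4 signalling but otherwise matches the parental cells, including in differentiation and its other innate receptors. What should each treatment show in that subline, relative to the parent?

The subline should lose its response to lipopolysaccharide but keep its response to peptidoglycan, probably at close to the parental level. Untreated wells should show similarly low interleukin 6 in both lines. Wherever cells respond, expect a rise by 3 to 6 hours and the greatest accumulation at 24 hours.

E. coli lipopolysaccharide at 100 ng/ml acts through TLR4, so the parent should respond while the subline stays near its untreated baseline. Staphylococcal peptidoglycan preparations act through TLR2, largely because of associated lipoproteins, with a possible contribution from NOD2. Both pathways are intact in your subline.

Could the peptidoglycan response really be due to endotoxin, and so disappear too? For that, endotoxin would have to supply nearly all the preparation's activity. S. aureus makes none, so any present would have been picked up in processing or handling. Traces are possible, and 0.01% by mass would give 1 ng/ml, which could add to the parent's signal. However, these adipocytes respond to TLR2 agonists, and 10 μg/ml is an ordinary stimulating dose of this material. Contamination could therefore make the match between the lines less exact, but it could neither produce nor remove the response in cells without TLR4 signalling.

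The parent should thus respond to both stimuli, and the subline to peptidoglycan alone.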